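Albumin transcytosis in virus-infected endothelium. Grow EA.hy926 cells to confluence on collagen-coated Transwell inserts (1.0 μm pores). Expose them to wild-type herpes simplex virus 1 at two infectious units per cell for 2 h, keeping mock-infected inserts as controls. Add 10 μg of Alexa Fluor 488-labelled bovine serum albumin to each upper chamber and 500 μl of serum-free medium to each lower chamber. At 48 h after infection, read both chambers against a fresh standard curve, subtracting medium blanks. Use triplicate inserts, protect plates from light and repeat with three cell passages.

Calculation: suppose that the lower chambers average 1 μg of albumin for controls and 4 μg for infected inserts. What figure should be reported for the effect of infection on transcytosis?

The arithmetic gives me 4 divided by 1, or 40% of the added albumin against 10%. To call that transcytosis, though, I need the monolayer to remain a barrier, because the lower chamber collects albumin by any route.

Would it remain one? At two infectious units per cell, roughly 86% of cells are infected initially if they are as susceptible as the titration cells, and progeny virus can reach the rest. Wild-type HSV-1 is lytic and completes a cycle in about a day or less. By 48 hours I expect widespread rounding, broken junctions and detachment. The exposed 1.0 μm pores offer almost no obstacle to a protein about 7 nm across.

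Leak would only need to carry an extra 3 μg over two days to explain the whole difference, which a damaged layer could easily allow. Indeed, 40% is a substantial way towards equilibrium between the chambers. Mock inserts cannot correct for this, since they lack the damage, and even their 1 μg probably includes passage between cells.

I would report no figure for transcytosis. I can report fourfold greater cumulative albumin passage, most likely caused by destruction of the monolayer. To measure transport through cells, I would use a short albumin pulse a few hours after infection, with intact coverage and junctions confirmed by staining. I would include a similarly sized dextran as a leak marker and cell-free inserts, and require any extra albumin flux to be sensitive to excess unlabelled albumin or caveolar inhibition.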